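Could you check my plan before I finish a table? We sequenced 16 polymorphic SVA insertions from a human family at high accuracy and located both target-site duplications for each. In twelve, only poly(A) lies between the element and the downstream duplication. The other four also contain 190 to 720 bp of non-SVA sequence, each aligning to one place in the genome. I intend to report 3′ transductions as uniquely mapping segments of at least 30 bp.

Go ahead with those criteria. They lose events when an insertion carries a very short segment, which can be just 9 bp or so of its parent's target-site duplication, or when transduced copies in the reference create several hits. Such cases call for comparing parent flanks or sorting copies from the original locus.

Neither applies here. Twelve insertions have no extra sequence to rescue, and the other four clear your cutoff and map once. Report four transductions among 16 insertions, giving the mapped coordinates as their origins.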